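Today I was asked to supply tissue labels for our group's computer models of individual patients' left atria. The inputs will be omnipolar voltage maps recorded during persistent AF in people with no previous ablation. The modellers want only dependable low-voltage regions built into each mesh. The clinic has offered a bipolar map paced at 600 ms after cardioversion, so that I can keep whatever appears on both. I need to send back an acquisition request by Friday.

If I keep only that overlap, I will erase tissue that behaves normally at slow rates but loses voltage at fast ones. Perhaps nine tenths of what I discarded would have returned at 250 ms. So my essential request is a second, fast reference.

I will ask for complete bipolar maps before ablation, first at 600 ms and then at 250 ms, since the faster pacing could bring AF back. Catheter, settings and proximal coronary sinus pacing must stay the same. The operator should accept only 1:1 captured beats and pause if blood pressure falls. If someone cannot sustain 250 ms, I need their fastest tolerated interval, and I will handle them separately because zones may stay hidden.

All three maps need similar density. I will pair points within 3 mm along the surface and mark voltage below 0.5 mV as low and below 0.2 mV as very low throughout.

Each AF region then gets a label. It is fixed if still low at 600 ms, functional if normal there but low at 250 ms, and unconfirmed if normal on both. With no fast map, a region normal at 600 ms stays indeterminate. I will deliver the classes separately, along with the reproduced fraction: (fixed + functional) / all AF regions assessed at both rates.

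The evidence behind this is slim, so I want my own checks. Paired AF voltages should sit closer to the 250 ms values than to the 600 ms values. I will vary the overlap needed for a match and request a second pacing site to test direction dependence. Activation maps would add support if functional sites slow more than normal tissue.

Finally, I must tell the modellers that these labels neither prove fibrosis nor identify ablation targets, and may not carry over to paroxysmal AF, previously ablated atria or bipolar AF maps.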